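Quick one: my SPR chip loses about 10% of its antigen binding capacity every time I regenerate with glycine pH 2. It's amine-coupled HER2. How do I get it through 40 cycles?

You'll need gentler regeneration or a capture format, since losing 10% each time leaves under 2% after 40 cycles. The acid is probably denaturing the HER2, but check the baseline first. If it returns to its starting level while binding falls, the antigen is being damaged. If it climbs, analyte is staying bound and you need more complete removal.

For damage, I'd work through these options:

1. Scout milder conditions on a fresh surface. Start with 10 mM glycine at pH 3, then pH 2.5, using 10 to 15 second pulses at 30 to 50 µL/min. Two short pulses often work better than one long one.

2. If acid only clears the analyte when it also hurts the surface, try 2 to 3 M magnesium chloride for 30 seconds, then 5 to 10 mM NaOH for 10 seconds. These are also worth trying for a climbing baseline. Test your best condition over ten identical cycles, since you need less than about 0.5% loss per cycle to finish with 80% capacity.

3. If an afternoon of scouting doesn't get you there, capture fresh protein each cycle. For human IgG analytes, I'd go straight to this: capture the antibody on anti-human Fc, flow monomeric HER2 ectodomain, and regenerate the capture surface as its maker directs, typically with 3 M magnesium chloride. That also removes avidity from your kinetics. For other analytes, capture His-tagged HER2 on anti-His or HER2-Fc on anti-Fc, provided the analyte lacks that tag.

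4. If the 40 cycles are mostly concentration series, single-cycle kinetics with five concentrations per run cuts them to about eight, plus blanks. Fast-dissociating analytes may need only a longer buffer wash.

Whichever you choose, run three startup cycles, because early losses sometimes level off, and repeat a reference injection every five to ten cycles to track capacity. The activity already lost is unlikely to return, so keep the old surface for rough scouting.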